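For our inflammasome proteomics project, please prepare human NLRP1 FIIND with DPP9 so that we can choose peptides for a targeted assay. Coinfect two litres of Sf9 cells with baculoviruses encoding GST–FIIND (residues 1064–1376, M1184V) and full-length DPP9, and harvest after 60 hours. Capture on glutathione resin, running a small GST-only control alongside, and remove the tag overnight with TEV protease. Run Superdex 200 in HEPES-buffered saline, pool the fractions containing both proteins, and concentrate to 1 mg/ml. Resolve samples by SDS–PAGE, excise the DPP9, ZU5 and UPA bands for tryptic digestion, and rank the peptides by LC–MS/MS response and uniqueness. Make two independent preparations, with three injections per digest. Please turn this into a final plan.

What I need from this preparation is enough identifiable protein to compare tryptic peptides, which is much less demanding than a homogeneous complex. Human FIIND may autoprocess incompletely, leaving a precursor of about 35 kDa, but M1184V favours cleavage, and two litres should provide ample ZU5 and UPA even at modest yield. The fragments remain associated after cleavage, so both should follow the GST tag. DPP9 could be substoichiometric or partly dissociate on the column, although I would have to lose nearly all of it before a gel band became inadequate for LC–MS/MS.

The two FIIND fragments are similar in size, roughly 17 and 19 kDa, and might not resolve cleanly. That matters little because their peptides are assigned by sequence, and I am ranking within each fragment. Free GST, insect glutathione-binding proteins and TEV should largely separate from the complex on Superdex 200, while the GST-only control will reveal nonspecific capture. Stray insect peptides should be distinguishable in the search.

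I also wonder whether the recombinant peptides will represent those in human samples. The peptide covering residue 1184 is allele-specific, those at the construct ends may be artificial, and those at the autocleavage site depend on processing. These are all evident from the sequence and fall within the planned uniqueness ranking, as do peptides shared between DPP9 and DPP8. In-gel recovery could shift the order relative to a solution digest, but I doubt it would spoil a shortlist.

I will go ahead as written, with the 60-hour coinfection, glutathione capture and control, overnight TEV cleavage, gel filtration and concentration to 1 mg/ml. I will digest the three bands from both preparations, inject each digest three times, and choose the unique, native-sequence peptides that respond strongly in both.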